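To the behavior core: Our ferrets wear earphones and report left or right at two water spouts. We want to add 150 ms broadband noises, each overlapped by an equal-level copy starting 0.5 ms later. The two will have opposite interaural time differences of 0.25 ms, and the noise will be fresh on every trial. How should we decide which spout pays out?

Your reward rule needs a correct side for a stimulus that contains conflicting evidence. Adding a waveform to its delayed copy carves notches at different frequencies in each ear, so any answer read from one spectral region depends on the region chosen.

In your stimulus, levels favor the lag below 1 kHz, the lead from 1 to 3 kHz, and keep alternating above that. Paying out according to the large difference at 500–750 Hz could penalize ferrets for reporting what they hear, and eventually retrain them.

Humans follow the lag when level differences agree across frequency, which happens when the delay equals the interaural time difference. At your settings they mostly choose the lead. The overlap contributes despite its neutral average phase, probably because timing counts most as each band grows in amplitude. We can only suspect that ferrets do likewise.

So define neither spout as correct yet. Insert the pairs as occasional probes among ordinary single-noise trials, reward either choice, and balance left and right leads. Include delays of both 0.25 and 0.5 ms. If ferrets resemble us, they should favor the lag at the first and the lead at the second. Assign a rewarded side only once those probes show a preference.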